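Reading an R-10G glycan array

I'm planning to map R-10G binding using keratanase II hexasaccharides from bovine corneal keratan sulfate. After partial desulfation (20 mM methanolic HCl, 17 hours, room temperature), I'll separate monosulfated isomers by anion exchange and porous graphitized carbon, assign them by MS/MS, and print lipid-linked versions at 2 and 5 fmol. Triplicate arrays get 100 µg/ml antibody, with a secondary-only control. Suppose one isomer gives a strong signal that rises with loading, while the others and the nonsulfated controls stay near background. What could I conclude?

Your signal reports antibody retained on a spot, so it depends on what was printed and how it is displayed. If R-10G recognised none of these monosulfated structures, you would expect blank spots or similar weak binding across isomers of equal charge. Simple attraction to sulfate or lipid would not single one out, even at 100 µg/ml, and your secondary-only control covers the detection reagent.

Could a more highly sulfated contaminant supply the signal? It would also rise with loading, but it would have to survive charge separation, co-elute with just one isomer on graphitized carbon, escape MS detection and bind strongly at a fraction of a femtomole. That is unlikely.

Lipid attachment could hide binding, though. Reductive amination opens the reducing GlcNAc, and even ring-preserving linkages leave it close to the surface. This limits what a negative means for the isomer sulfated on that residue, without undermining your positive.

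You could conclude that R-10G binds the assigned monosulfated hexasaccharide, that one sulfate is sufficient and is needed on this backbone, and that its position governs recognition among the probes as displayed. That would not yet define the minimal epitope or exclude binding to the reducing-end sulfation pattern within a longer chain.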